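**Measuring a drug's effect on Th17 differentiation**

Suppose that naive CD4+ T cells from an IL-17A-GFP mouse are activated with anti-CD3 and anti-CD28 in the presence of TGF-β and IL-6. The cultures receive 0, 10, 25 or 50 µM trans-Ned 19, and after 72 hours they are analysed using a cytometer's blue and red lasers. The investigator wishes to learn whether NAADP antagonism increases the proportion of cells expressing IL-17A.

Four treatments require four gates. Culture non-reporter cells under the same conditions at 0, 10, 25 and 50 µM, and find each sample's 99.5th percentile in the GFP channel. Count a reporter cell as positive only if it exceeds the value for its own concentration. This is necessary because trans-Ned 19 can contribute fluorescence to that channel without UV illumination. A gate copied from vehicle cultures may therefore register accumulating drug as reproducible, dose-dependent IL-17A induction. The observation rests on one laboratory's work, so judge its size locally from the non-reporter samples.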